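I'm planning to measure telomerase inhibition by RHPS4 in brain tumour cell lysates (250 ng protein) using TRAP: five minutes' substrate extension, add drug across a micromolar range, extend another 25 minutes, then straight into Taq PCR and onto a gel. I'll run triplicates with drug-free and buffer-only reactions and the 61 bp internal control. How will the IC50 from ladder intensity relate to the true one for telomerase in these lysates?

I need to follow the drug beyond the extension step, because nothing removes it before PCR. RHPS4 stabilises G-quadruplexes, and telomerase products with four or more G-rich repeats can form exactly those structures. The drug can therefore hinder Taq from copying the ladder even when telomerase has worked normally.

Would the 61 bp control warn me? It would reveal general Taq inhibition, but it lacks the telomeric repeat tract, so it can amplify well while the ladder is selectively suppressed. The effect needn't be large, either. A drop in amplification from 1.9-fold to 1.8-fold per cycle gives about fivefold less product over 30 cycles. Heating melts quadruplexes, but they can refold on cooling, and micromolar ligand is in vast excess over template. I expect substantial interference in this range.

The first five minutes offer a clue. Products made before drug addition should leave a residual ladder, roughly a sixth of the control if extension is linear, even with telomerase completely blocked. If that disappears too, I would suspect the PCR.

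So I expect the ladder IC50 to be lower than the true one, overstating potency, possibly by a large factor that these data cannot establish. I would add the same drug series after a drug-free extension, just before PCR, to see how much of the curve that reproduces. For the real IC50, I would purify the extension products before amplification and confirm that the late-addition control is then unaffected, or use a direct primer-extension assay without PCR.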